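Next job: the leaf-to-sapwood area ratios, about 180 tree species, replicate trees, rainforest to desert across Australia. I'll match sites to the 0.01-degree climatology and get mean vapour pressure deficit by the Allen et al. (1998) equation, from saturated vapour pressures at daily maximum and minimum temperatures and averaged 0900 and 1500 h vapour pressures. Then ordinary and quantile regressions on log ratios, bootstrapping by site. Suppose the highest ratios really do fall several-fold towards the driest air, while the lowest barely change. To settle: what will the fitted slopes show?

The pattern you describe is a wedge, with a falling ceiling and a nearly level floor, so the question is whether anything in the method would flatten or manufacture it.

One candidate is that vapour pressure deficit is calculated. Averaging saturation pressures at the temperature extremes only approximates the daily mean, and grid cells miss local microclimate. However, those errors are roughly a few tenths of a kilopascal at most, against a rainforest-to-desert range of roughly 2 kPa or more. A consistent bias would rescale the slopes, and random error would weaken them slightly. Erasing or creating the wedge would require substantially reordering the sites, which is implausible over this gradient.

Another is that trees at a site share a climate and often a species, so the tails hold less independent information than the tree count suggests. Your site bootstrap allows for that clustering, though intervals will widen at extreme quantiles.

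Expect a clearly negative slope at the upper quantiles, a slope near zero at the lower ones, and an intermediate negative slope from ordinary regression, probably with a modest R² because humid sites hold such a wide range of ratios. For illustration, a fourfold fall over 2 kPa gives an upper slope of about −0.3 log10 units per kPa, with the ordinary slope perhaps half that. Taking logs preserves the wedge, since the ceiling falls proportionally more than the floor. Report the 10th, 50th and 90th percentile slopes, and bootstrap the upper-minus-lower difference directly.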